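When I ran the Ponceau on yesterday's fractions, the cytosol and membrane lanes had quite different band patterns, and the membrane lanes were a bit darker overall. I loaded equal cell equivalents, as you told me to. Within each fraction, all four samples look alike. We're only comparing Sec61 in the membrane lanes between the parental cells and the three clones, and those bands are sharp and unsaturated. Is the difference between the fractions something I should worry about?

No, that's what a good fractionation looks like. Cytosol and membranes contain different proteins, so their patterns should differ. Equal cell equivalents also won't give equal protein between fractions, and slightly darker membrane lanes are unremarkable. What matters for your comparison is that the four membrane lanes match each other, and they do.

Go ahead and quantify the blot:

- Measure each Sec61 band with the same box size and subtract the local background.
- Divide by the Ponceau signal for that whole membrane lane, leaving the cytosol lanes out of the normalization.
- Express each clone relative to the parental cells on the same blot.

Save the Ponceau image with the blot as your loading control, and load the repeats the same way. If you plan to report a difference, aim for three independent preps and show each clone separately.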